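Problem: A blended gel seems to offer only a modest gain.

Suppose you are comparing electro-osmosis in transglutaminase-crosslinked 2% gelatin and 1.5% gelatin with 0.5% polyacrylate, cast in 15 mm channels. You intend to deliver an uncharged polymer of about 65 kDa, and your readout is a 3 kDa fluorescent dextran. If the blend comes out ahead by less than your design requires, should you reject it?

Likely cause: The dye is much smaller than the cargo. Going from 3 to 70 kDa roughly halves a dextran's apparent mobility in plain gelatin but raises it by about half in the blend. The small dye can thus show only a third of the between-gel ratio that applies to large molecules.

Fix: Make the comparison with neutral 70 kDa dextran at 100 µM in your working medium, after testing it for residual charge. Measure each gel's resistance R and obtain the field from E = IR/L, with I the current and L the channel length. Record front velocity under the field, then for the same time without it to estimate diffusion. Compute μ = (v_on − v_off)/E for three or more channels of each gel, and divide the blend's mean by gelatin's.

Check: Findings vary from lab to lab, so include the 3 kDa dye in parallel channels. Quote a shared ratio only if both sizes agree within error.

Accept or reject the blend on the 70 kDa result.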